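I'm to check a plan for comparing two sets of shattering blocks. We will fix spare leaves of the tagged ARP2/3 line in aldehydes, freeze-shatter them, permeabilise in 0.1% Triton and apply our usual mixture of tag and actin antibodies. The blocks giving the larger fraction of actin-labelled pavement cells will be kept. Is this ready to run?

There is a detergent soak between fixing and looking, and anything poorly anchored can leave during such a soak and appear absent. ARP2/3 can do that in aldehyde-fixed leaves, even though it resists Triton in microsomes. To map it, I would crosslink with MBS before and during fixation.

But for that loss to mislead us, the tag would have to enter the score. We are counting cells that antibodies can reach, using actin. A cracked cell with labelled actin counts whether it keeps all its ARP2/3 or none. I'll run the plan as written and choose the blocks from the actin channel.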